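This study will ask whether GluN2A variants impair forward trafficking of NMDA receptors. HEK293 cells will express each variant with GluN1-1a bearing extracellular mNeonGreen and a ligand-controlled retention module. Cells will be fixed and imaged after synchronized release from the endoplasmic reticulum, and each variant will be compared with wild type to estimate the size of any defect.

The primary outcome will be anti-mNeonGreen staining of unpermeabilized cells 60 minutes after release. Golgi colocalization could misclassify normal receptors as retained, because GluN1/GluN2A reaches the surface of these cells without detectable Golgi accumulation.

Since that finding is not uniform across laboratories, we will first measure wild-type surface staining and Golgi enrichment at 0, 15, 30 and 60 minutes. Enrichment is mean receptor intensity inside the Golgi mask divided by that outside, and GluN1/GluN3A will be its positive control. A flat control or absent surface delivery will prompt troubleshooting of release and staining. Colocalization will be analyzed for variants only if wild-type GluN1/GluN2A enrichment increases.

Each cell's background-subtracted surface signal will be divided by its native mNeonGreen fluorescence and normalized to released wild type. We will aim for at least 50 cells per condition across independent transfections, including untreated cells for every variant. Log-transformed values will be modeled with variant and ligand as factors.

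We will report reductions as impaired net surface delivery, describing a loss of about a third as moderate and a remainder of about a tenth or less as severe.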